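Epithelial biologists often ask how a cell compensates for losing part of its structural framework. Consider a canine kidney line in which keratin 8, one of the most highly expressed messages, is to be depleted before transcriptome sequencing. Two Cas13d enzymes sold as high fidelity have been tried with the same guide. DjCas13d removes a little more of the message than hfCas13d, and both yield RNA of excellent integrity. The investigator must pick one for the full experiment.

Let target abundance decide, and choose hfCas13d for anything in roughly the top 5% of transcripts. Plentiful targets activate more enzyme to cleave bystander RNAs. DjCas13d can then misregulate hundreds of genes while rRNA appears undamaged, whereas hfCas13d usually gives comparable depletion with far fewer changes. Non-targeting controls never trigger this activity and cannot correct for it. Findings vary among laboratories, so test your own cells. For each enzyme, divide an untargeted reporter's signal with the targeting guide by that with a non-targeting guide at 24 to 48 hours. Values consistently below one suggest bystander cleavage.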